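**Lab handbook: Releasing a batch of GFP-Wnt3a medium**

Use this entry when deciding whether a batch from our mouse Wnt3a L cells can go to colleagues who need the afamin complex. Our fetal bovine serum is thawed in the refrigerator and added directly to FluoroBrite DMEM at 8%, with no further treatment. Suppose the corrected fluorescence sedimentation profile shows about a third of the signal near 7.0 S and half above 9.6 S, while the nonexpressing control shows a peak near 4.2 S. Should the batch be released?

Release the batch as usual. A small afamin peak calls for a change of serum when that serum has been preheated at 56 °C, which leaves too little functional afamin. Ours goes from the refrigerator into the medium, so that problem does not arise.

1. Record the 7.0 S area as a fraction of the total. This is the afamin complex, and about a third is the normal share with unheated serum.
2. Record the area from about 9.6 S upward as high-molecular-weight assemblies. These ordinarily account for about half the signal and can still activate signaling, so their presence does not mean the batch has spoiled.
3. Assign the 4.2 S peak to background. It appears in medium from cells that make no tagged Wnt3a and should not be entered as monomer.
4. Put both fractions and the serum lot on the batch sheet, so recipients can estimate how much complex they are getting.
5. Mark the batch as passed and distribute it, keeping the same recipe for the next harvest.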